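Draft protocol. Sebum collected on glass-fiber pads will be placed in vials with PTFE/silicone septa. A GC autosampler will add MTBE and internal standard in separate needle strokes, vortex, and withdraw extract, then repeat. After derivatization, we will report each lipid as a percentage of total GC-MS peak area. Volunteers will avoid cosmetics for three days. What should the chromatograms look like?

Comments. This procedure holes a lined closure and afterwards shakes solvent over it. A lining that has been penetrated leaves the bulk material open to extraction.

Repeatedly pierced PTFE facings fracture, letting MTBE remove polysiloxanes from silicone. The evidence comes from LC-MS, but I suspect that volatile siloxanes will appear in your chromatograms too. They would inflate the total area, lower every lipid percentage and perhaps be blamed on cosmetics.

1. Cap with PTFE-only discs, which cut polysiloxane peaks more than a hundredfold in LC-MS.
2. Pierce them with a conical side-port needle, as blunt tips can core them.
3. Work promptly and keep waiting vials near 4°C, so that the unsealed holes cause little evaporation.
4. Process unused pads through the entire sequence under each closure. Any siloxanes from the caps should largely disappear with the discs.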